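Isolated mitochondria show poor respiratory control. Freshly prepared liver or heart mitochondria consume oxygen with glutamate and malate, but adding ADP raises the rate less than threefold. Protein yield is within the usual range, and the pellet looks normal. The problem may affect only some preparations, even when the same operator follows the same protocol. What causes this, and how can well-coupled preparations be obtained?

The likeliest cause is uncoupling by fatty acids, calcium or handling damage. High respiration with oligomycin confirms a leak, whereas a low ADP response alone suggests impaired oxidation or phosphorylation.

1. Remove fat and blood, and isolate with 1 mM EGTA and 0.5% fatty acid-free BSA.
2. Chill tissue immediately, homogenize gently, limit protease digestion of heart, and discard the fluffy pellet layer. Stimulation above roughly 15% by 10 µM cytochrome c indicates outer membrane damage.
3. Use detergent-free glassware, and rinse chambers with ethanol and then water to remove inhibitors.
4. If FCCP stimulates respiration but ADP does not, replace the ADP and check that the medium contains phosphate.

Keep mitochondria concentrated on ice and assay within four hours, expecting ratios of about five or higher.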